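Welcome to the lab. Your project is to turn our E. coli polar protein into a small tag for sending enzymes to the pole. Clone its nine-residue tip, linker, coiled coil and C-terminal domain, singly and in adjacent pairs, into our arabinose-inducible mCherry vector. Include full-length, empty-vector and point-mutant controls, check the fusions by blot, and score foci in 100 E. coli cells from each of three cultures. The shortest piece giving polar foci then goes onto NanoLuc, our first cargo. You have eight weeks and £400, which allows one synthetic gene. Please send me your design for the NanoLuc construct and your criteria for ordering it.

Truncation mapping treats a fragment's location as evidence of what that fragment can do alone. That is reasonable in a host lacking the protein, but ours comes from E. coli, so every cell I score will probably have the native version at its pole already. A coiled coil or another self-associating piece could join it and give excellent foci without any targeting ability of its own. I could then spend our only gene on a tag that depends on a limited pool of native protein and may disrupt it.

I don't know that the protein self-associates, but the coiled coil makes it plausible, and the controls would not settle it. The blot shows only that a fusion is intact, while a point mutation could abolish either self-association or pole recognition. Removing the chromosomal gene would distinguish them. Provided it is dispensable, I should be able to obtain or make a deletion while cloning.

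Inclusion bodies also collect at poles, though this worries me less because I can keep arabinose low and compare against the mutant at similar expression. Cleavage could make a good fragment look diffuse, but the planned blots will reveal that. The same question about borrowed help applies to the reporter. What might mCherry supply that monomeric NanoLuc will not? If the coiled coil normally pairs the protein, a piece lacking it may bind the pole well only when something else pairs it. Since mCherry was engineered from a tetramer, residual self-association could do that. This is only a suspicion, but the empty vector and point mutant would be diffuse either way, so it needs its own test.

I will screen in both the parent and the deletion strain, then retest the best pieces on superfolder GFP with monomerising lysine at position 206, beside a matched version with dimer-permitting alanine, at similar expression. By week five I will order NanoLuc fused to the shortest intact piece that stays polar with the monomeric reporter in all three deletion cultures, keeping its linker and orientation. If a piece needs the dimerising reporter, it will qualify only once adding the coiled coil or a leucine zipper rescues its monomeric fusion.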